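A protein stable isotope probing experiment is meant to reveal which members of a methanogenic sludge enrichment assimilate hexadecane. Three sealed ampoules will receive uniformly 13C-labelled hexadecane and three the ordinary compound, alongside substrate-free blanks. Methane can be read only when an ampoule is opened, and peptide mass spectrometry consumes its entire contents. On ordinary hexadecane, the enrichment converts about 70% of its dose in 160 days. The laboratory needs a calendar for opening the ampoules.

The calendar follows from how label reaches a peptide.

1. Cells make labelled protein as they consume the alkane, and their products later feed other organisms. Both label uptake and community composition therefore depend on how much alkane has been used. Comparable samples must have equal conversion.

2. Methane measures that conversion. A mole of hexadecane supplies 98 moles of electrons, and a mole of methane takes eight, giving a theoretical yield of 12.25. Thus, in moles, conversion = (sample methane − blank methane) / (12.25 × hexadecane added).

3. Equal age gives equal conversion only if both treatments follow one curve. A kinetic isotope effect of a few percent seems to promise this, but it describes a single reaction and does not establish how a community grows on nearly pure 13C. Labelled hexadecane cultures can lag by one to two months. Opening everything on day 160 could give barely labelled peptides and a much more advanced control.

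4. The unlabelled time to target, T, is known, so a narrow bracket suffices for controls. Open them at 0.9T, T and 1.15T, which are days 144, 160 and 184.

5. The labelled time is uncertain and probably longer, so its bracket must be later and wider. This step matters most. Use 1.05T, 1.4T and 1.7T, which are days 168, 224 and 272. The earliest covers the chance of no delay. Reserve incubator space to 2T, and accept losing same-day replicates.

6. Measure methane at each opening, before extraction, and pair ampoules by conversion regardless of age.

7. Look for peptide labelling against the paired control. Be cautious with ampoules that reached the plateau, since cross-feeding spreads label.

The multipliers cannot be derived, because the delay rests on limited evidence and its cause is unknown. They are planning judgements, to be replaced by your own labelled timings.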